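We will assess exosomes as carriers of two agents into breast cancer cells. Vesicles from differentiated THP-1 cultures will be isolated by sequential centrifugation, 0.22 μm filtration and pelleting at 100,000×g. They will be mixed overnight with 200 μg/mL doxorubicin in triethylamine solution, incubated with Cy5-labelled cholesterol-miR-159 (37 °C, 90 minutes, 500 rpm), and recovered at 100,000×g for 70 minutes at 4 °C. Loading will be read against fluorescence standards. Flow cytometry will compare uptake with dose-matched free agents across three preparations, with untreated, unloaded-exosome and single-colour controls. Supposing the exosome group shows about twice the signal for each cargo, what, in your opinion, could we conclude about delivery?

The obvious reading is that exosomes bring about twice as much of each agent to the cells. Faulty dose matching could undo this, because doxorubicin self-quenches when concentrated in vesicles, so reading them intact could underestimate the dose given. Lysing the loading aliquot avoids that. However, doxorubicin quenching would not explain a similar gain in Cy5, a separate dye carried at the membrane, and the controls cover autofluorescence and spillover. Improved delivery is the simpler explanation for both signals. If consistent across preparations, the result supports roughly twofold greater cell-associated cargo, which is what flow cytometry measures. Imaging and target knockdown would then establish where it goes and whether it acts.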